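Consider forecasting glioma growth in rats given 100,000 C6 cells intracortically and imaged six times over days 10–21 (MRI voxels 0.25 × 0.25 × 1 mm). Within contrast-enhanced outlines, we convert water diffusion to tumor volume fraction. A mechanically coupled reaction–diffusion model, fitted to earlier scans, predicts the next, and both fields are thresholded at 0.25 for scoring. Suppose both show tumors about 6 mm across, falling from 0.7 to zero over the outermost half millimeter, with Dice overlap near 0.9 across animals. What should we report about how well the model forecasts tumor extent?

Let's start with a C6 cell at the rim. In the two days or so between scans, it may divide, be pushed outward or crawl along a vessel. If it settles where vessels leak contrast, we count it. If it moves into brain with an intact barrier, our map assigns it zero. So the sharp edge partly reflects our outline, and sparse invading cells go unscored. C6 tumors usually grow as fairly compact masses, which makes the enhancing bulk a meaningful target all the same.

That cell also sits in changing amounts of edema, which alters water diffusion and our estimated volume fraction. Could this move the thresholded boundary much? We fall by 0.7 over half a millimeter, so an error of 0.1 shifts the contour by roughly 0.07 mm, well under a voxel. The interior is far above 0.25, so the overlap is unlikely to be an accident of the threshold.

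Now we ask whether the shared interior flatters the score. For concentric spheres about 3 mm in radius, Dice of 0.9 corresponds to roughly 0.2 mm of radial error, or about 20% in volume. For equal spheres, it corresponds to an offset of about 0.4 mm. Simply copying the previous scan would score as well if volume grew only about 20% between scans. With a rough doubling time of three to four days, however, we would expect copying to score about 0.75–0.8. We can calculate that baseline from the existing scans to show how much the model adds.

We should report that the model forecasts the extent of the MRI-visible tumor well one scan ahead, with Dice near 0.9 at a threshold of 0.25. That is roughly equivalent to a typical boundary error of one or two in-plane voxels, with coarser resolution across slices. The claim covers bulk extent, without establishing accuracy for internal cell density or microscopic invasion.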